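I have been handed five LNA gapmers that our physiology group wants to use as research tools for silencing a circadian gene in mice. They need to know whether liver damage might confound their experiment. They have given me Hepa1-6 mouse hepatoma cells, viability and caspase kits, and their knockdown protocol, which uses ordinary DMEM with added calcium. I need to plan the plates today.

Their protocol gets oligo in, but would these cells die if it hurt them? Hepatoma cells on glucose can get by on glycolysis, and gapmer toxicity seems partly mitochondrial. I could easily hand back false reassurance.

I need them respiring, so I will dose in glucose-free DMEM plus 10 mM galactose, 10% FBS and 9 mM extra CaCl₂, with a glucose twin for each plate. The slim gapmer evidence comes from human cells, so first I must see that untreated Hepa1-6 cells stay healthy in this medium and that known toxic and tolerated oligos behave differently.

I will titrate to 3 µM and let those controls determine my cutoffs and my readout day, somewhere from two to five. Galactose changes growth, so after subtracting blanks I will divide by oligo-free wells in the corresponding calcium-supplemented medium.

Anything that increasingly kills cells or activates caspases as its concentration rises in galactose gets flagged, whatever its twin shows. I will also tell the group that these plates cannot exclude immune-mediated injury.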